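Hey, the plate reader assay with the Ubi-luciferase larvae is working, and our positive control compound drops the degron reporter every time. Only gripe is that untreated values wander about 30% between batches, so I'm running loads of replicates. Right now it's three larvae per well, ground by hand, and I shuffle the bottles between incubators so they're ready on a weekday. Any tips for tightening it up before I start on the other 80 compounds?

I'd stop shuffling the bottles first. Ubi-p63E transgenes can give more protein at 18°C than at 25°C, so cooled batches may read higher, though luciferase might behave differently. Temperature can also change degron turnover and larval size. Keep everything at 25°C and schedule with four-hour egg lays, about 50 larvae per vial, harvested at one stage. Three batches run that way should show whether it helped.

Hand grinding is the next suspect, especially if wells within a batch also scatter. Use a bead mill or motorized pestle with fixed time and volume, spin, and read at a fixed interval after adding room-temperature substrate. Normalize to total protein or a second, stable luciferase.

For the screen, express each compound relative to same-batch vehicle controls, with your positive control on every plate. Include a single-use aliquot of pooled lysate stored at -80°C too. If that wanders, look at the substrate or reader.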